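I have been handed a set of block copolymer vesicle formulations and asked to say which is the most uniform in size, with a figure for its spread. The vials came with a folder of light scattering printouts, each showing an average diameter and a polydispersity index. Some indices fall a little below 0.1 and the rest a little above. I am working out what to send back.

These indices arise from slight curvature in a correlation decay dominated by the brightest scatterers. Stray aggregates count heavily and small spheres hardly show, so my lowest index could belong to a broad batch. I cannot call it narrow or quote the square root as its width. I will examine each formulation by transmission electron microscopy, then fit a vesicle model to small-angle X-ray scattering data and rank by the radius standard deviation divided by its mean. Today I can send only the diameters and indices, explaining that the ranking is still open.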